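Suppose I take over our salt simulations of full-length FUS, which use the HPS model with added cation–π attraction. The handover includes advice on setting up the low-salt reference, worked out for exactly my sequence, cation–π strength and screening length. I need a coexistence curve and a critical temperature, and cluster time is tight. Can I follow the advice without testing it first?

Yes, I can, because mine is the very system in which it works. At the standard weight, this model's critical temperature shows no detectable change when Coulomb interactions are removed and hardly any when they are doubled, although moderate salt dissolves real FUS droplets. Quadrupling the Coulomb term gives me a reference that responds when electrostatics are weakened. That doesn't prove four is the physical weight, but I only need a working reference. I'll multiply the Debye–Hückel prefactor by four, leave the screening length alone, and plan my temperature grid around a critical point about 4% higher.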